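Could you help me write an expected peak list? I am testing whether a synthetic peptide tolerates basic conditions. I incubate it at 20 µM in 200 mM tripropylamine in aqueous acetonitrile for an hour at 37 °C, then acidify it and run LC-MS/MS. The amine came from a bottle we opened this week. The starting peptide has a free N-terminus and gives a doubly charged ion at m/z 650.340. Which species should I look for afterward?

Look for the original ion and another at m/z 670.356. Although a tertiary amine seems inert toward peptides, even new tripropylamine can contain propionaldehyde. This condenses with the N-terminus, forming a Schiff base that adds 40.031 Da.

A rough, indirect estimate of the aldehyde content is 0.05–0.07%. Your solution could therefore hold 100–140 µM, several times your peptide concentration. That signals risk without predicting yield, which is uncertain at your amine concentration and may be small.

1. Extract both ions and check their accurate masses.
2. Fragment the heavier one. An N-terminal adduct shifts the b ions and leaves the y ions unchanged.
3. For the tolerance test itself, add 14–18 mM n-propylamine to the 200 mM tripropylamine. Wait 20 minutes at room temperature so that it captures the aldehyde, then add peptide.
4. Compare peptide with no amine, untreated amine and pretreated amine. The adduct should appear only with untreated amine.

Peptide spiked with propionaldehyde provides a positive control and shows whether the reversible adduct survives your acidification.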